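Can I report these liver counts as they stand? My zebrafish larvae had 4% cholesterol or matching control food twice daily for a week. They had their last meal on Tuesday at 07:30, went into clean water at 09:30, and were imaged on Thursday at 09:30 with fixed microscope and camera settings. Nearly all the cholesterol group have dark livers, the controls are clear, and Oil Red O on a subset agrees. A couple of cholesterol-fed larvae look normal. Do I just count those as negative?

Yes, count them as clear and report the proportions you observed.

Clear livers are misleading when larvae are scored soon after eating or after only a day without food. At those times, a quarter to a third of responders may not yet look opaque, and the count runs low. Your larvae, however, went from Tuesday morning to Thursday morning unfed. That is the roughly 48 hours that opacity needs to become consistent, so early scoring is not a concern here. Individuals vary, and a couple of clear livers are no reason to repeat the experiment or adjust the numbers. Waiting longer has no demonstrated benefit.

Your clear controls argue against starvation alone as the cause, and the stain supports reading the darkness as lipid. Go ahead with the ordinary comparison, giving dark livers over total larvae for each diet. Alongside it, give each liver's mean gray value divided by that of the muscle beside it, where lower means darker. Call the outcome fasting-associated steatosis and put the 48-hour interval in your methods.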